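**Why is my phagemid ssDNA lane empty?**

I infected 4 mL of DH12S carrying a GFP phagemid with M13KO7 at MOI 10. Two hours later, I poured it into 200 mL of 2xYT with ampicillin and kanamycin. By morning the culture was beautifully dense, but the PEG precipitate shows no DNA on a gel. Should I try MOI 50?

More helper won't help. The transfer is the likely culprit, because yield in this system depends on how many cells you originally infect, and diluting them afterwards can wipe it out despite healthy growth.

Grow all 200 mL to OD600 0.6, since infecting at 0.05–0.1 gives severalfold less. Add about 3 × 10¹¹ pfu (MOI 3), rest for 30 minutes, shake for 90, then add kanamycin to 75 µg/mL and shake overnight without diluting.

Reports from different labs conflict, so compare diluted and undiluted cultures on your own gel.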